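# Filter digests at 3 kDa to protect Caco-2 barriers

Static INFOGEST food digests filtered at 10 kDa and diluted 1:10 lower the transepithelial electrical resistance (TEER) of differentiated Caco-2 monolayers within 2–4 hours, usually while MTT viability looks acceptable. Relying on that filter and MTT alone could therefore make leakage look like absorption. A 3 kDa filter protects the barrier better, and TEER catches failures that MTT misses. Results differ between labs, so check this on your own cells and digests.

1. Digest water alongside your food and process both identically.
2. Centrifuge at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. Recovery isn't established and larger peptides may be lost, so measure your analyte before and after.
4. Filter at 0.22 µm and dilute 1:10 in serum-free, phenol red-free DMEM.
5. Measure TEER before, midway through and after exposure, including identically washed medium-only controls, then run MTT. If control TEER drops sharply, fix your handling first.
6. Divide each later TEER reading by that well's starting value, then by the matching control ratio. Require both results and viability to reach the conventional 80% of control.

Why 3 kDa works better isn't established. It may hold back small bile micelles or active enzyme fragments. Alternatively, it may stop intact proteases that slip through a 10 kDa membrane.

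To check your system, split food and water digests between 10 and 3 kDa filters. Test each at 1:10 in replicate wells for your planned exposure, following steps 5 and 6. This shows whether the problem occurs and whether tighter filtration helps, but not why. If 10 kDa passes, keep it. If only 3 kDa passes, use that. If both fail, dilute further and retest. A failing water digest points to the digestive fluids, while a food-only failure points to the food.

The 3 kDa method works at 1:10 for yogurt and biscuit digests on monolayers starting at 1,000–2,000 Ω·cm². Canned mackerel is an exception, failing TEER at 2 hours despite passing at 4, so a final reading alone could miss a leak. At 1:5, of these foods, only yogurt passes at both times. Performance isn't established for longer exposures, mucus co-cultures, or very fatty or polyphenol-rich foods.

A 10 kDa filter is enough if your analyte is measurable at 1:40 and your digest passes TEER and MTT there. Bioaccessibility measurements without cells have no barrier to protect. Otherwise, start with 3 kDa at 1:10, and measure transport once each food passes throughout your exposure with enough analyte recovered.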